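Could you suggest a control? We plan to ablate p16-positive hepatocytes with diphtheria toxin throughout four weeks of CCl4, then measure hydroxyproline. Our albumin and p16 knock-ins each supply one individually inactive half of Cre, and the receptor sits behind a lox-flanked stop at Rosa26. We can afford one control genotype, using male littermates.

With a broad driver and a narrow one, I first ask whether the broad one weakens a safeguard across the tissue, since slight escape in many cells can do real damage. That is the concern in Cre/Dre designs. Alb-DreERT2 strips one of two stops from hepatocytes generally, and prolonged toxin can cause fibrosis, probably through the survivor leaking. There, the control should keep the broad driver and receptor, and receive tamoxifen and toxin.

Your albumin allele, however, makes half an enzyme and removes nothing alone. Hepatocytes that never express p16 retain the same intact cassette with or without it, so it creates no specially exposed population.

Take the usual control, with the p16 knock-in and receptor allele but no albumin allele. This matches the altered p16 locus. Give both groups identical CCl4 and toxin.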